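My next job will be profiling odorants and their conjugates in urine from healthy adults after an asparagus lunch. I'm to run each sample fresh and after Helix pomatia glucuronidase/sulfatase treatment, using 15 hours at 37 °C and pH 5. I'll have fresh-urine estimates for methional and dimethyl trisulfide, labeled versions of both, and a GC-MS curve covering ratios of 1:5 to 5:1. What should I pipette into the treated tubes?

I'm tempted to reuse the fresh spike per milliliter, as neither molecule looks conjugatable. But this treatment ordinarily boosts both roughly ten- to fifteenfold, which would take me beyond 5:1. The mechanism is unknown, so I'll call the gain material released or formed by treatment.

I need to see where a treated post-lunch aliquot actually lands. My first attempt will be fresh concentration × urine volume × 12 for each standard. If either ratio misses the curve, I'll adjust and repeat. Then I'll make a separate mixture for the treated tubes from the concentrations I measure.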